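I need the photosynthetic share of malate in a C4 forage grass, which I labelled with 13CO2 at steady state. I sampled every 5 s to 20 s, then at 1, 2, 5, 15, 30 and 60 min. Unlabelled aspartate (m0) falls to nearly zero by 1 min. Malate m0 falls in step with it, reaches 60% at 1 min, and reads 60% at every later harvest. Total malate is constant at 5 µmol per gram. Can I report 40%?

Yes. A plateau overstates the photosynthetic pool when other malate gradually takes up label, which shows as malate m0 continuing to fall after aspartate has finished. Yours stops when aspartate does and holds for the rest of the hour, so there is no slow contribution to remove.

Take 100 − 60 = 40%, which gives 2 µmol of active malate per gram, and attach the uncertainty from your replicates. Show the full curve in support. Labelling patterns differ among labs and conditions, so look for a late decline again if you change species or light.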